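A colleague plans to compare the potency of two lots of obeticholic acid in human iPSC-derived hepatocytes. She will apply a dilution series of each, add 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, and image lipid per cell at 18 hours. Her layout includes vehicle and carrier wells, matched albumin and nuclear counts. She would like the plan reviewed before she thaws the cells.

This cocktail deserves a second look whenever someone uses TUDCA rescue to ask whether ER stress contributes to steatosis. TUDCA's effect on lipid is visible at 0–50 µM palmitate and absent at 200 µM, so that question has to be asked at a lighter load.

Her compound, however, is obeticholic acid, which continues to lower lipid at 200 µM palmitate and gives a clear dose response there. She wants to compare potencies, and no part of her conclusion rests on a chaperone working. The full cocktail also provides a large, reproducible signal without detectable apoptosis at 18 hours, which is what curve fitting needs. Cutting the palmitate would sacrifice half or more of that signal for no benefit.

Her controls are appropriate. She should run both lots on the same plates, express lipid per cell relative to the vehicle-treated cocktail and carrier wells, and use the nuclear counts to flag cell loss at the top doses. She can then fit both curves and compare the half-maximal concentrations. The plan is approved at 200 µM palmitate.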